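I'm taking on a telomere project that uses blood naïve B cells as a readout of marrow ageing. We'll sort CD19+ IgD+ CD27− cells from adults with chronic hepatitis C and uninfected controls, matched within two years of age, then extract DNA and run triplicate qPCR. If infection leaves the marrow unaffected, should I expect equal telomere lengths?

Age is the standard objection to telomere comparisons, and the matching covers it.

My hesitation is that I'll get one average from a pool whose membership is assigned indirectly. Misassigned members pull an average towards their own value, further in whichever group has more. Memory B cells have a different history of division and telomerase activity, so unequal numbers inside my gate could separate the groups, and I'd blame the marrow. I can't confidently predict the direction.

Nor is contamination certain, as labs get differing results. Computational gates on sequenced antibody tags can include around three memory cells in ten, depending on disease, whereas fluorescence sorts look mostly unmutated. Why is unknown.

Before expecting equality, I'll sequence rearranged receptor genes from each donor's DNA and compare mutation counts, which should be near zero. Another look at IgD and CD27 would merely repeat the original assignment. If heavily mutated sequences appear, I'll consider CD20, CD21 and CD24 gates, piloting the yield first, since they lose cells and have only been simulated. They don't cure disease confounding, so I'll also rerun the telomere comparison with memory content as a covariate.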